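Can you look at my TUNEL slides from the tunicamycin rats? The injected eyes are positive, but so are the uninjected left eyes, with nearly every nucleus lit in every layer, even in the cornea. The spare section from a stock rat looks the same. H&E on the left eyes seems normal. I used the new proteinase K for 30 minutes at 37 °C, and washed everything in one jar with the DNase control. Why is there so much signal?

From your description, it's a staining artefact, given the positive stock rat and normal H&E. There are two good suspects:

- DNase probably carried over in the shared jar, nicking DNA on every slide. Process that control separately throughout.
- Proteinase K may have overdigested the tissue. Check the new stock's concentration and try 10 to 20 µg/ml for 10 minutes at room temperature, less for cryosections.

To distinguish them, run stock sections with the old and gentler digestions in clean jars, away from DNase. If both are dark, it was carryover. If only the harsher one lights up, it's digestion. Include a section without TdT to reveal detection background.

Once normal retina is nearly blank, restain fresh sections from the injected eyes, as this run can't be scored.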